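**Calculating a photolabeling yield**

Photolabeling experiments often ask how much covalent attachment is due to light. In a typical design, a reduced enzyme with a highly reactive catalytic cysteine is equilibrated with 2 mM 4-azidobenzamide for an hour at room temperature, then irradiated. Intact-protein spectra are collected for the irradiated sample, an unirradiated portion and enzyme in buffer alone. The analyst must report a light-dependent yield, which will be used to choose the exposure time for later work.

Measure the dark reaction first. At millimolar concentration, an aryl azide can react with such a thiol without light, copper or alkyne. The resulting sulfenamide adds the azide mass minus 28.01 Da, here 134.14 Da, exactly matching nitrene photolabeling. Crediting that whole peak to irradiation can therefore inflate the yield. Search every spectrum for this adduct and for sulfur loss at −32.06 Da, which may be fragmented adduct. Include both in each modified fraction, then subtract the unirradiated value. Evidence is limited to one protein and one azidocoumarin, so confirm any dark reaction by thiol blocking.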